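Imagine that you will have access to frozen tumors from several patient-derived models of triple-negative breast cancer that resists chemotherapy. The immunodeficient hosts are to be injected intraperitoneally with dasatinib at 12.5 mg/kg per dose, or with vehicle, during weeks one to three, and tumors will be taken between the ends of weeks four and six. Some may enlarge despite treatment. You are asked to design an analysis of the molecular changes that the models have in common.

Question 1. Do you need newly dosed animals to begin?

No. Reasoning from dasatinib's short half-life suggests that signaling should have recovered by harvest, but in these models it has not. Between one and three weeks after the course ends, phosphorylation is still below vehicle levels on Src family kinases, their substrates, DDR1 and ephrin receptors. Passing over these tumors would throw away informative tissue and use more mice.

Question 2. What should you measure, and how?

Measure tyrosine phosphorylation. Bulk RNA sequencing is the tempting choice for late tissue, but its responses depend on the model, and no responsive gene is common to all.

Start with three to five flash-frozen tumors for every arm of every model. Prepare peptides and give each sample an isobaric tag. Capture phosphotyrosine peptides with antibodies, purify them further by metal affinity, and quantify them by mass spectrometry. Correct unequal input with the channel medians of the unbound peptides from the antibody step.

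Working one model at a time, calculate log2(intensity / mean vehicle intensity) for each site, so that −1 means half the control level. Test treated against vehicle and apply the Benjamini–Hochberg procedure. Then look for concerted decreases across the drug's targets and their substrates, and use kinase enrichment on the decreased phosphoproteins to ask whether the pattern matches dasatinib.

Question 3. Suppose a tumor regrows during treatment and still has low Src phosphorylation. What does that mean, and should it stay in the analysis?

This is expected, because the decrease occurs whether or not growth is held back. It might reflect continued inhibition, perhaps from residual drug, or a change in protein abundance or cell composition. Calling it ongoing inhibition would require accounting for abundance, composition and tumor size, but the sample is informative under either explanation. Record its size and time since dosing, and profile it with the other late tumors against their vehicle controls before treating any new animals.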